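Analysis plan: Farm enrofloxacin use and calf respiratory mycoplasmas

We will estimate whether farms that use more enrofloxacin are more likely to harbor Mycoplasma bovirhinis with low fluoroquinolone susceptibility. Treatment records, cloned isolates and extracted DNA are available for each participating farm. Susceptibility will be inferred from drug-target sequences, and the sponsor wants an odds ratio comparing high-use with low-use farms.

The outcome will be defined from three genes: gyrA, parC and the divergent homolog parC′. Type-strain primers overlook parC′, which often carries an isolate's only Ser80 substitution. Because ordinary parC still yields wild-type sequence, perhaps half the true cases could silently become noncases. If such strains cluster by farm, the odds ratio could shift in either direction.

We will therefore identify both homologs in field genomes and amplify each of the three targets with its own primers in every isolate. Cases will have substitutions at GyrA Ser83 and at Ser80 of at least one homolog, in Escherichia coli numbering. Noncases will be wild type in every ParC homolog present. Other genotypes will require minimum inhibitory concentrations (MICs), and isolates yielding neither homolog will be retested.

Support for parC′ is observational and limited to Japan, so we will compare calls with MICs in a subset containing noncases and parC′-only mutants. Only then will we fit a logistic regression of case status on drug use, with a random intercept for farm.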